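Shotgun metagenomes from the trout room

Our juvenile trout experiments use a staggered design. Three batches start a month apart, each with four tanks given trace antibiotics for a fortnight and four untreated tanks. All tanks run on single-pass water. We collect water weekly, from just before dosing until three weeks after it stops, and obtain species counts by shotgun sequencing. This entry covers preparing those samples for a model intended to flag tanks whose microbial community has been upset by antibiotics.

1. Archive a frozen filter from each tank at every visit. Submit each batch's final dosing day first, controls included, because a response is most likely then. Submit the baseline next. Choose a third date after dosing to examine fading, or halfway through to examine early warning.

2. Keep "exposure history" and "water state" in separate columns, and never fill the second from the first. Water can look ordinary a week after dosing ends while the fish's skin is still altered. Marking it positive encourages false alarms and memorisation of tanks.

3. Enter starting labels. Baselines and controls are undisturbed. Final-day treated water is disturbed, subject to confirmation. First-week treated water is uncertain, because weak doses may take a fortnight to register. Water collected seven or more days after dosing provisionally has no detectable disturbance.

4. Reserve one batch for validation, so that it cannot influence your labelling decisions.

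5. Rarefy the other batches' bacterial counts to one depth and compute Bray–Curtis distances. At each stage, run PERMANOVA with batch fitted first, shuffling whole tanks within batches. Each treated tank is then judged against controls collected that day, which allows for natural drift.

6. Ask whether treated-to-control distances exceed those among controls and those before dosing. This is the deciding check. A post-dosing set becomes positive only if the excess persists. Leave doubtful sets out, since wrong labels mislead the model.

7. Inspect effect sizes, because small groups mislead. R² is treatment sum of squares over total sum of squares, and a simple two-group comparison of n tanks averages 1/(n − 1) with no effect. Losing tanks until three remain per group makes 0.1 the smallest possible p for that batch.

8. Plot the reserved batch's scores over time. They should climb with dosing and drop with flushing.

9. Recheck the schedule for your own run, especially with reused water, therapeutic doses or persistent residues. Its support is thin, comes from 16S data and may partly reflect weak statistical power. Never report a negative water result as recovered fish.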